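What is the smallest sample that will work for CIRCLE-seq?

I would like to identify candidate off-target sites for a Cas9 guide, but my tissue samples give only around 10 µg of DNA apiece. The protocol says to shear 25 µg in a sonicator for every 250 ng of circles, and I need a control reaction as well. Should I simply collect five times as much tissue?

Try changing the fragmentation first. Your factor of five assumes 1% recovery, which is the nominal figure for sonicated DNA. Enzymatic fragmentation can give several percent, so one sample might cover both reactions.

Put 3.5–4 µg into EDTA-free buffer so the enzymes stay active. Digest it to about 300 bp, choosing the time on spare DNA purified the same way, and continue through the normal adapter ligation, exonuclease, circularization and DNase steps. Work out recovery as circles obtained divided by DNA used. Two reactions require 500 ng divided by that value, so your 10 µg suffices at 5% or better. Collect more only if you fall below that.

Do run this pilot, because support for the gain is slim, and nobody should assume the two approaches detect sites equally well. When you sequence, look for the intended target near the top, and watch for occasional artificial joins between nearby opposite-strand sequences. Verify candidates by amplicon sequencing alongside wild-type DNA.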